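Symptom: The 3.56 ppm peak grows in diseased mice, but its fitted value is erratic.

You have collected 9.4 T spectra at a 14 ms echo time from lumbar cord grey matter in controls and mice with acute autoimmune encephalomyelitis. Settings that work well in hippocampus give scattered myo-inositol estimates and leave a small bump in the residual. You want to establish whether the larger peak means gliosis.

Likely cause: Moving from hippocampus to lumbar grey matter raises glycine/creatine severalfold. Glycine appears to become the main signal at this position, and a basis without it risks inflating myo-inositol.

Remedy: Make glycine a permanent member of your sequence-matched cord basis, keeping myo-inositol, and fit through 4.2 ppm. Exclude misplaced voxels and water linewidths beyond about 28 Hz. Apply a Cramér-Rao cutoff near 15% and state how many animals remain per group. Should myo-inositol now mostly fail, mark its change as undetermined. Removing glycine to recover a number would only restore the bias. Confirm stable creatine/water before using ratios.

Verification: The supporting evidence is sparse, so check locally. Adding glycine should flatten the 3.45–3.65 ppm residual in cord while barely changing hippocampal fits. At an echo time near 30 ms, phantoms and a few animal scans should show suppressed myo-inositol with glycine still visible.

Interpretation: The growth is probably glycine, although myo-inositol may contribute. To find out whether gliosis is present, stain sections for astrocytes and microglia.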